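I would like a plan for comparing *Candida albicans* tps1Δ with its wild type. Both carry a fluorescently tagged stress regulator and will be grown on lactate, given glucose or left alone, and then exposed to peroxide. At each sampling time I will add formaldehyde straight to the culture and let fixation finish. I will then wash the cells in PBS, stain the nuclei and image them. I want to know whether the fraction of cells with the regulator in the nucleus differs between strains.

Your usual PBS washes are fine. This mutant does lose viability in PBS after growth on lactate, and that matters when live cells are diluted and their colonies are counted. Handling deaths are then counted along with peroxide deaths, and dividing by an unstressed control cancels them only if both samples lose the same fraction. Such an assay needs a comparison of recovery in diluent and fresh medium.

Your cells, however, are fixed before they meet the buffer. They are already dead, and your readout is where the protein was at fixation. Whatever makes PBS harmful to the living mutant, it cannot change that measurement by killing cells.

1. Grow both strains to the same growth phase, using independent cultures as replicates.
2. Split each culture into portions with and without glucose, then split those into portions with and without peroxide. Compare strains at the same exposure.
3. Add formaldehyde directly at each sampling time, following your established fixation protocol identically for every sample.
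4. Once fixation is complete, pellet the cells and wash them in PBS as you normally would.
5. Apply the nuclear stain and mount the cells. Include untagged cells handled the same way to show background fluorescence.
6. Image all groups with the same settings, choosing fields in the transmitted-light or nuclear channel so that the regulator's signal does not guide your choice.
7. Set a rule for nuclear accumulation in advance, and score the images with their labels hidden.
8. For each culture, divide the number of cells with nuclear accumulation by the number scored. Compare the peroxide-induced change between strains, with and without glucose, treating the culture as the unit of replication.

Report the result as a difference or similarity in localization. You need neither a recovery test nor a replacement buffer, so go ahead with PBS.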